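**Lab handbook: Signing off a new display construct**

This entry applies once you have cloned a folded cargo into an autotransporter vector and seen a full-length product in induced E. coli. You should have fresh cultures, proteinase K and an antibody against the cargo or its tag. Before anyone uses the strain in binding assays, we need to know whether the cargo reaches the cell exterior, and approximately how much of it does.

The first instinct is to digest whole cells, check that OmpA survives, and score all missing fusion as displayed. Yet a troublesome fusion can make cells leaky enough to lose close to half of a soluble periplasmic protein with OmpA nearly untouched. Steps 2 and 4 guard against this and matter most.

1. Prepare mock and digested portions of each induced culture, so that expression is matched. Start with 100 µg/ml proteinase K at 37 °C for 30 minutes, then stop with PMSF.
2. **Blot both portions for soluble periplasmic SurA as well as the fusion and OmpA.** SurA reports digestion inside the envelope. Never substitute empty-vector cells, because the construct itself causes the damage.
3. Express each band as treated over mock, so that different proteins can be compared. Call the fusion ratio F and the SurA ratio S.
4. **Accept exposure only when F is clearly below S across replicates.** Record similar ratios as "not demonstrated", since leakage could explain them. Record partial digestion with only an OmpA control as "undetermined".
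5. For constructs that pass, estimate the exposed share as 1 − F/S. Label it approximate, because the correction is unvalidated and presumes that internal fusion disappears as readily as SurA.
6. If S is low, omit the number, since background dominates. Try gentler induction or digestion on ice for 60 minutes.
7. Obtain independent confirmation by immunofluorescence of unpermeabilized cells, including displayed and periplasmic controls. Absent staining alone may mean a masked epitope.
8. Examine cells under phase contrast, because elongation can expose stress that growth curves overlook.

Do not reuse S between constructs. The underlying evidence is limited to one strain and supplies no general correction factor. Remember also that protease-resistant cargo can read too low, and that shed cargo requires testing the medium.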